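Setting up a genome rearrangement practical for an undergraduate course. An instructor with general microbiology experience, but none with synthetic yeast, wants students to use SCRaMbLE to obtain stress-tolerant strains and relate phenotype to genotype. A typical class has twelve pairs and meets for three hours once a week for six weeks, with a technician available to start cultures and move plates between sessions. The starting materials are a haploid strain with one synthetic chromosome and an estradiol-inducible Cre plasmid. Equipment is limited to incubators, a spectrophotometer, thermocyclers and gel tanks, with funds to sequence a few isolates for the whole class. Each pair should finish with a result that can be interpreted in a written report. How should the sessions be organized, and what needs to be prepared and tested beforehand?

Have students induce, select and phenotype their own isolates, with sequencing submitted by week three and characterised backups ready.

Many cells escape recombination, so most tolerant colonies may be unrearranged even when the uninduced plate is blank. To enrich for rearrangements, integrate the ReSCuES reporter beforehand, which Cre flips from Ura+ to Leu+. It needs a ura3 leu2 host and another marker on the Cre plasmid.

In week one, induce log-phase cultures with 1 µM estradiol alongside solvent controls, then wash and plate on YPD and on leucine-free plates with and without stress. The technician should start induction early enough to give about four hours. In week two, calculate survival and streak four Leu+ candidates per pair without plasmid selection, using unstressed colonies if survivors are scarce. In week three, spot tenfold dilutions against the parent, with and without stress. The technician reads these after two or three days and submits four winners plus the parent for sequencing. Use week four for replicate growth measurements and PCR, week five for gels, and week six for sequence interpretation.

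Allow two months for a full rehearsal once the reporter is in. Choose one stress, such as heat or caffeine, and find a level that just stops the parent on complete defined medium. Confirm that induction reduces viability and yields enough Leu+ colonies, check plasmid loss by replica plating, and validate about eight primer pairs flanking loxPsym sites, since PCRTags miss inversions and duplications. Freeze and sequence two or three tolerant, plasmid-free isolates, keeping rearranged ones as backups. Book long-read sequencing with a turnaround under two weeks, and arrange for someone to produce annotated rearrangement maps.

Every pair can then report survival, tolerance and a PCR profile, even without a winner. Remind them that Leu+ records only Cre activity, that eight PCRs will miss many rearrangements, and that association doesn't prove cause.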